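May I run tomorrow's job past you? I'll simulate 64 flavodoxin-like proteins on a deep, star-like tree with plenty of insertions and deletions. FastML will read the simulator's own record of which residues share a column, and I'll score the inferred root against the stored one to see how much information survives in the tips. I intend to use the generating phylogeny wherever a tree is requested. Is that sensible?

Yes, it is. The true phylogeny harms near-root ancestors in families like these when PAGAN or Clustal Omega uses it as a guide tree to build the alignment. Your columns come directly from the simulator, so they are the true homologies and no aligner has any part in the result. The tree serves only to generate the sequences and reconstruct their ancestors, and the generating tree is the right one for that. Give FastML the simulator's alignment, the generating phylogeny and the matching substitution model, then score the root as planned.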